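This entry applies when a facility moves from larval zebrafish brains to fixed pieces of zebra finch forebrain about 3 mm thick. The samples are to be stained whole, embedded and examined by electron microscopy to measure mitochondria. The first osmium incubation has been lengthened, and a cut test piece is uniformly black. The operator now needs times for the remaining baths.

Operators usually keep the old ferrocyanide time or scale it by thickness squared, but either can fail. Short incubations can leave gradients, whereas extended ones can deplete osmium from the exterior and, at room temperature, eventually fragment tissue. No safe limit is agreed. For 2 mm brain blocks, 17–22 hours at room temperature before further osmium can succeed, but larger finch samples need checking. Follow a suitable validated protocol exactly, or process spares identically except for ferrocyanide times spanning 1.5–24 hours. Select the shortest giving clear peripheral and central membranes by electron microscopy.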